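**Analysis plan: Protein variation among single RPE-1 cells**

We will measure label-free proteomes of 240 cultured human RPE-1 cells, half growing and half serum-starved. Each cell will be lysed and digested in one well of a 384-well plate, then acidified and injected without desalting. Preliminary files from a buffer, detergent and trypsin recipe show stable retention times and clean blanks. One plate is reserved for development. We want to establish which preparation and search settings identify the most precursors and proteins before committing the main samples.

We will add DTT to the master mix and leave the cysteines unalkylated. Our preliminary recipe allows them to stay in disulfides or oxidize, which removes their peptides from the results. DTT protects them during digestion and acid takes over afterward, with no added pipetting.

**Preparation.** The fresh mix will contain 100 mM TEAB at pH 8.5, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside, plus 0, 0.5, 1 or 2 mM DTT. The second protease should lower missed cleavages, while sparing use of detergent limits accumulation in the LC. Cells will be deposited in 1 µL and incubated, sealed, at 50 °C for two hours, with automated handling where available. We will immediately bring the wells to about pH 2 with 3 µL of 0.5% TFA and hold them cold until injection. These values are starting points and have not been optimized.

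**Search.** Cysteine will be unmodified, because fixed carbamidomethylation would exclude the peptides we aim to recover. Match-between-runs and multi-cell reference runs will be excluded during development, as they can blur differences between recipes.

**Comparison.** Findings differ among laboratories, so we will verify the benefit on the reserved plate, using size-matched cells injected in random order. For each cell we will record cysteine-containing precursors, total precursors, proteins and missed cleavages. For planning, gains approaching a fifth in precursors and a tenth in proteins are plausible.

**Decision.** The main experiment will use the lowest DTT concentration that reaches the cysteine plateau without reducing identifications or worsening cleavage. If none helps after the checks below, we will proceed without it.

**Quality control.** Absent cysteine peptides will prompt a review of search settings and then DTT freshness. Falling counts across the queue will prompt checks of pH and waiting time. We will avoid prolonged storage, for which stability is unknown, and alkylate any samples destined for neutral or basic conditions.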